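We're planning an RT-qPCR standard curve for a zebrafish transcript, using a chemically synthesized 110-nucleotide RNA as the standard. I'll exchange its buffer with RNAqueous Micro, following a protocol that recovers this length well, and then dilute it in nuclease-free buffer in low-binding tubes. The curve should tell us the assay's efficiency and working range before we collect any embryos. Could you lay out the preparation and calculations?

Use the cleanup you have planned. RNAqueous leaves genomic DNA behind when it is used to extract RNA from one or two zebrafish embryos, even after its DNase step. Your material comes from chemical synthesis and never contained a genome, so there is no reason to add a digest, run a repeat assay or change kits.

1. Measure the concentration after elution, using absorbance at 260 nm and the supplier's extinction coefficient. This accounts for losses on the column.
2. Multiply the concentration in moles per microliter by 6.022 × 10²³ to obtain copies per microliter. Freeze the stock in single-use aliquots.
3. Prepare a fresh tenfold dilution series covering the range you expect to measure, mixing thoroughly and changing tips at each transfer.
4. Reverse transcribe each dilution and run qPCR in triplicate with your normal water blank.
5. Plot Cq against log10 of the input copies. Calculate efficiency as 10^(−1/slope) − 1, so that a slope near −3.32 corresponds to 100%.

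Take the interval over which the curve is linear and the replicates agree as your working range.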